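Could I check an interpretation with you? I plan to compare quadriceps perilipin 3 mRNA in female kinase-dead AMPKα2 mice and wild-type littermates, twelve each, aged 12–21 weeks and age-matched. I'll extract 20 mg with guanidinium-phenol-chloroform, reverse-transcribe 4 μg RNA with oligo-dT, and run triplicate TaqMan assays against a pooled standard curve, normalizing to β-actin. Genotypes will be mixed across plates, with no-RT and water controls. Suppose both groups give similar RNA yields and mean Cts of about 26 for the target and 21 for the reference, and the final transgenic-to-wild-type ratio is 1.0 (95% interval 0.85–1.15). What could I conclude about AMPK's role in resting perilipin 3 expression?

The kinase-dead α2 subunit competes with the native catalytic subunits for their β and γ partners, so it removes most α2 activity in muscle and usually some α1 activity too. Your assay then asks whether that sustained suppression shifts the steady-state amount of perilipin 3 message relative to β-actin.

With a ratio, my first thought is whether the reference could have moved along with the target and hidden a change. For that, both transcripts would have to shift by about the same factor, and their raw Cts would shift too. You put in equal RNA, get similar yields and see about 26 and 21 in both genotypes, so there is no sign of that. Those Cts are also comfortably within the range where TaqMan quantifies well, and mixing genotypes across plates keeps run effects out of the comparison.

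The interval is narrow enough to be informative, too. It leaves room for a change of about 15% either way, but argues against anything much larger.

So I would take the result at face value. Normal AMPKα2 activity is not required to maintain resting perilipin 3 mRNA in the quadriceps of these female mice. I would word it in just those terms, since the model retains some AMPK activity and you measured the transcript at rest. Whether activating AMPK, for example through exercise, can induce the gene is a separate question.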